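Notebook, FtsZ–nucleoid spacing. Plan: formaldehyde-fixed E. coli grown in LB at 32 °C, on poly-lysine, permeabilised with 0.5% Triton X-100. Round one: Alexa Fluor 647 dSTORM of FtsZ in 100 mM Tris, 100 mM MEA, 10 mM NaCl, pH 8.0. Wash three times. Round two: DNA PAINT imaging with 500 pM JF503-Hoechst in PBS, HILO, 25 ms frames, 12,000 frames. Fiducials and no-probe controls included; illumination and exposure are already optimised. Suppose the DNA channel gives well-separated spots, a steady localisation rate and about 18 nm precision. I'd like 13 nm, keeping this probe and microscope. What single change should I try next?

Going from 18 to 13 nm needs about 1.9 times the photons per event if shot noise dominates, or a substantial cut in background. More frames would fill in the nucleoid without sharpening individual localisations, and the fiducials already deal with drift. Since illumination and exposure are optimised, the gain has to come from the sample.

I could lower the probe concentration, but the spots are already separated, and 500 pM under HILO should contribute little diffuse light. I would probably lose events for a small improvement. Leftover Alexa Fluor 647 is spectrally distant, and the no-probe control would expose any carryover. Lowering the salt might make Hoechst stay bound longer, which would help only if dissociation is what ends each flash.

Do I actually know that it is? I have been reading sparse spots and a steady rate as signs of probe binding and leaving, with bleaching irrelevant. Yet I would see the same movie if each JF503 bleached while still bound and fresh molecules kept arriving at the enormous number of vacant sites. The movie can't settle that, but however a flash ends, more photons per frame would sharpen it. Could the buffer supply those? I chose PBS because binding provides the blinking, which says nothing about brightness.

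Reasoning won't tell me whether the round-one mixture helps this dye or darkens it. The experimental evidence, so far slim, is that JF503-Hoechst in fixed E. coli is brighter there, with precision near 12 nm and flashes of similar length, although the cause is unproven. Avoiding thiol therefore risks giving up the gain I need.

I'll image the probe in freshly made 100 mM Tris, 100 mM MEA and 10 mM NaCl, pH 8.0, and check photons per frame and precision against PBS on the same cells at identical settings.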